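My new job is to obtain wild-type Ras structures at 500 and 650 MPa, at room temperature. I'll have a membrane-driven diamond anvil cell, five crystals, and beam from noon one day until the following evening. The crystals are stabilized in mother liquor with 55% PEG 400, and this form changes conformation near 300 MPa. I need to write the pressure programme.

Both targets lie on the far side of a rearrangement, so I am asking a whole array of touching molecules to convert and stay in register. That sort of collective change probably takes much longer than simple squeezing. If I outpace it, I may get a jumble of old and new shapes with nothing periodic left.

For Ras, running continuously past 300 MPa does kill diffraction. I could lose all five crystals that way and report a ceiling less than half of what they can bear.

So where should the time go? My instinct says at the transition or at the target, but I have no evidence that either would do. The known answer for this form, which I couldn't have deduced, is to spend the night well below the transition.

I'll reach 200 MPa by six in the evening and hold until eight, giving fourteen hours. I won't edge up to 270 MPa, where deterioration is already worsening, or replace the crystal just because its spots weaken at 200. After remeasuring the pressure, I'll try 50 MPa steps every ten minutes, a provisional pace. I'll collect at 500 and then 650 MPa, each time after the pressure and unit cell settle.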